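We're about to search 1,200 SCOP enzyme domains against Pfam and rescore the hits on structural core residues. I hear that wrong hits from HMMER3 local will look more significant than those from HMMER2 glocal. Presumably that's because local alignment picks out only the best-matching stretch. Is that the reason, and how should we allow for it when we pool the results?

You should expect the effect. With permissive reporting, a core E-value cutoff of 0.1 passes around four-fifths of HMMER3's wrong hits and half of HMMER2's. Matching the fractions requires roughly 100 to 1,000 times more stringency for HMMER3.

The reason is unsettled. Alignment mode may contribute, as may score statistics. Alternatively, the programs may report different pools of hits, with weak ones diluting HMMER2's and unrecognised relatives among HMMER3's strongest. Separate calibration makes sense under either explanation.

First decide whether to limit the fraction of wrong hits passing or their number per query, since HMMER2 reports about three times as many. Then search and rescore a few hundred of your enzymes with both programs, using your production settings. Assign every superfamily its full set of Pfam models and call the other hits wrong, after examining the strongest for real homology. Across candidate cutoffs, track both error measures and the right hits lost. Adopt for each program the cutoff that meets your limit, and pool only the hits that pass it.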